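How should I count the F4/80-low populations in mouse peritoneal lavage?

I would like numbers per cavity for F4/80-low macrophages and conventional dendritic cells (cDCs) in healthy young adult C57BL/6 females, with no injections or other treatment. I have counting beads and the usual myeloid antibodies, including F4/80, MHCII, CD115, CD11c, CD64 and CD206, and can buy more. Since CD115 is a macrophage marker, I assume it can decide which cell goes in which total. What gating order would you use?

CD115 settles only part of this. F4/80-low MHCII+ cells that carry both CD115 and CD11c behave as a mixture: the subset shrinks without Flt3L, which cDCs need, and its replenishment relies only partly on CCR2, which monocytes need to enter the cavity. Taking all CD115+ cells as macrophages risks inflating that total at the expense of cDCs. Rejecting all CD11c+ cells removes real macrophages. CD64 does not divide the subset, and CD206 seems to do so only incompletely.

The marker you need is intracellular RELMα. Within this subset it identifies the cells whose replenishment depends strongly on CCR2, meaning the monocyte-derived ones.

1. Stain for viability and surface markers, including those for T cells, B cells, neutrophils and eosinophils.
2. Fix, permeabilize and stain for RELMα. Prepare a fluorescence-minus-one control that omits only this antibody.
3. Gate cells that were live at staining, exclude those four lineages, and select F4/80-low MHCII+ cells.
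4. Plot CD115 against CD11c. Count CD115− CD11c+ cells as cDCs and CD115+ CD11c− cells as macrophages. Surface markers are enough for both.
5. Display RELMα for the double positives, taking the threshold from your control.
6. Add the RELMα+ cells to the macrophage count as monocyte-derived macrophages.
7. List the RELMα− cells separately as probable cDCs, and convert each count to cells per cavity with your beads.

I say probable because a negative stain cannot establish lineage. Monocytes lack RELMα too, so some of these cells could be monocyte-derived and not yet expressing it. To see whether that matters, work out your macrophage numbers once with them and once without. A conclusion that survives both calculations does not rest on what they are.

Leave the F4/80-high residents out of this exercise, since they are uniformly CD115+ CD11c−. Your F4/80-low table should have three columns: macrophages, cDCs and probable cDCs.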